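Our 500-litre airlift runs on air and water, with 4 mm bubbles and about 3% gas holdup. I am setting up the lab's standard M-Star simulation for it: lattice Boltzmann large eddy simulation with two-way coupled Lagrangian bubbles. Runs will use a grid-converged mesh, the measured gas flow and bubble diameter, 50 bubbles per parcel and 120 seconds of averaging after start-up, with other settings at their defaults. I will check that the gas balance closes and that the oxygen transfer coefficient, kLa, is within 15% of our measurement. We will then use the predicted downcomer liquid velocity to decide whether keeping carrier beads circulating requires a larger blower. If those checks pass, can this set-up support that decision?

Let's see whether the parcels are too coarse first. Fifteen litres of gas makes roughly 450,000 bubbles, or 9,000 parcels. That's enough to sample the gas distribution, but it doesn't tell me whether each parcel hands the liquid the momentum of all fifty bubbles. In an airlift nothing else moves the water, so any shortfall goes straight into the velocity you want.

Your checks could easily overlook that. The gas balance only counts what enters and leaves, and a sluggish loop holds bubbles longer, which helps sustain kLa.

I couldn't work out the force rule or its impact from your description; those are findings from numerical experiments, and the evidence is limited. M-Star's default has been to use the square root of the bubble count, so about 14% of your force gets through. Pilot-scale circulation tends to fall by about half while kLa still looks fine.

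So no, this set-up could have you buying a blower you don't need. Inspect the third-law coupling exponent and set it to 1 before running. Then repeat one case with individual bubbles to see whether any parcel bias remains in the downcomer velocity. If they match, go on to judge the blower with the corrected settings.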